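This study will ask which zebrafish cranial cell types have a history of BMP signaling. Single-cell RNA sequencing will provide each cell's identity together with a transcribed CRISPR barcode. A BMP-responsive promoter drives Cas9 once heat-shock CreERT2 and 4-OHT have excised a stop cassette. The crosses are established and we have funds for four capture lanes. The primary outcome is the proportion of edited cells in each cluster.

The conventional induction of one to three well-separated shocks would leave many BMP-responsive cells unedited, and we would misclassify them as negative. The probable reason is that each short supply of CreERT2 recombines few cells. Frequent pulses in continuous drug can raise editing roughly fourfold without noticeably harming survival.

Induction will therefore begin with a 35-minute, 37°C shock at 8 hours post-fertilization, followed by overnight 10 µM 4-OHT at 28.5°C. From 24 hours, each embryo will occupy its own PCR tube holding 100 µl of that solution. A thermocycler without lid heating will alternate 25 minutes at 37°C with 45 minutes at 28.5°C sixteen times, with fresh drug after the fourth. At about 48 hours, a four-hour drug incubation in dishes will precede washout.

This schedule is unconfirmed for BMP. Before committing lanes, we will check six-day survival and compare bulk barcode sequences from cycled, once-shocked and cycled no-drug siblings.

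Deletions spanning several sites will become commoner, so cleanup will preserve short products and unmappable barcodes will be tallied separately. Shared edits will not define clones, since they can arise independently.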